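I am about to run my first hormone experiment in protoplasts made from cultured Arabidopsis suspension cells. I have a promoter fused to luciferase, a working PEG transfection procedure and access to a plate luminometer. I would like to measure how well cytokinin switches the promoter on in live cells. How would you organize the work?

Many people let transfected cells recover overnight, but the extra brightness is background that can swamp most of the induction. The cells still respond, yet enzyme already present probably overshadows what is newly made.

Instead, transfect first thing. Wait six hours, add D-luciferin to 200 µM, and measure for an hour. Next, introduce trans-zeatin at 1 µM, with parallel mock wells, and follow both curves. This timing has limited testing behind it, so also try four hours, eight hours and overnight, judging by treated-versus-mock separation against noise.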